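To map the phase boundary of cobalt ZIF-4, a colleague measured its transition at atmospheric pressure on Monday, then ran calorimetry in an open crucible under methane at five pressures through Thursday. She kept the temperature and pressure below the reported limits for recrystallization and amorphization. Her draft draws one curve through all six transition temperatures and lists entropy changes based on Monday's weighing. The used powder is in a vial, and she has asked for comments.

Remeasure the powder in that vial before combining anything. Scan broadly at atmospheric pressure, and obtain phase fractions by diffraction above and below whatever transition remains. Despite those reported limits, a penetrating gas can leave a framework's transition tens of kelvin away within hours and inactivate much of its mass, partly as a dense polymorph. Only measurement will tell whether methane does this to the cobalt material.

If it has changed, Monday's point belongs to a different material. Show the new ambient point, fit only the pressurized ones, and give entropies per total and per transforming mass.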